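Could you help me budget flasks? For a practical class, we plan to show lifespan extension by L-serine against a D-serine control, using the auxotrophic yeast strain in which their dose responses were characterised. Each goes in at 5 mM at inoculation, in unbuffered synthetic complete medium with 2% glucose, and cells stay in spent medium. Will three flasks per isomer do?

That depends first on whether two groups suffice, because your baseline is itself a supplement. A comparator hides a benefit if it improves the same outcome. D-serine does so at 10–30 mM, extending lifespan less than L-serine by an unknown route, despite being no nutritional substitute and leaving pH unchanged at 10 mM. At those doses your class would underestimate the benefit.

But you are using 5 mM, in the very strain and medium where D-serine at that dose tracks untreated cultures while L-serine still works. The gap therefore represents the benefit fairly, and you need no further groups.

Go ahead with six flasks, started from independent colonies. Sample them on the same days, treat each flask as one replicate, and have the students compare mean lifespans with confidence intervals.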